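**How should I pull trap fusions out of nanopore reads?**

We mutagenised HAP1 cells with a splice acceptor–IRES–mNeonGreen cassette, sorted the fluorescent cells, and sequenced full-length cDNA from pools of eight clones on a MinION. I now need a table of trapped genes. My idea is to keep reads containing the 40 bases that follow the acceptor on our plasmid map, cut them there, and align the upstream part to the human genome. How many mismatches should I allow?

Change the bait before tuning mismatches. Those 40 bases survive only if splicing goes as drawn. If a cryptic acceptor near mNeonGreen is used, they are lost along with the IRES, and the cells may still pass your sort. Your filter would then return nothing, or a minority of reassuring reads.

Select reads by aligning to the mNeonGreen coding sequence on both strands, using an aligner that tolerates nanopore errors. Align those reads to the whole cassette and see where the match ends on the reporter's upstream side. Cut there and map the remaining host portion. Use a consensus of several reads to place the boundary exactly.

A credible junction comes immediately after an AG in the cassette and lands on a human splice donor. Verify by flanking PCR on genomic DNA that the insertion is downstream and faces the right way.

This behaviour is not well documented across vectors, so add a column for the acceptor each clone actually uses. That will show whether your cassette is affected.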